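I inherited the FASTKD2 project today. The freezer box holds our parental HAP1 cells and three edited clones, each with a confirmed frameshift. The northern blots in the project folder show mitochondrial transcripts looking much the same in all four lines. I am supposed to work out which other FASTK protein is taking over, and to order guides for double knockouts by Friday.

Before ordering, I need evidence that those frameshifts removed anything. Some wild-type HAP1 stocks have no detectable FASTKD2, although other labs do see it. If ours has none, all three clones would look normal without any relative taking over.

I will test our parent for all six members by RT-PCR and immunoblot, with 143B as the FASTKD2 positive control. I need whole lysate, enriched mitochondria and a mitochondrial loading marker.

If only 143B gives a FASTKD2 signal, I will move the knockout there, or compare FASTKD2 with empty vector in our cells. Any relative deleted in this stock would also leave two members missing. I would report that and restore FASTKD2 in parent and knockout to see whether the defect shrinks.

If FASTKD2 is present, I will blot the family and processing factors in the clones, looking for increases and decreases that rescue reverses. Then double knockouts make sense. I will compare them with singles for each precursor and mature transcript, and assay translation before claiming functional loss.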